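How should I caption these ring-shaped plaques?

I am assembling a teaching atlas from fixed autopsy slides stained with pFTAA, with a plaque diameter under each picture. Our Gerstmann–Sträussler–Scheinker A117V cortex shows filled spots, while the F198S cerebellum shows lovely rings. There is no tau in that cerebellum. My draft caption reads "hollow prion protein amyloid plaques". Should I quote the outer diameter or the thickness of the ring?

Rings like these can arise when a dye labels the material around a solid core but leaves the core itself nonfluorescent. Both pFTAA and HS-84 can do this in F198S cerebellum, although they label A117V plaques. Your "hole" is probably the prion protein (PrP) amyloid, and your ring is probably amyloid-β (Aβ). Excluding tau leaves that possibility wide open, so neither proposed measurement is safe.

Stain consecutive sections with thioflavin S, pFTAA, an Aβ antibody and a mid-region PrP antibody, as terminal antibodies miss cores. Avoid formic acid on the dye slides, and include your A117V cortex as a staining control. Look for centres positive for both thioflavin S and PrP, and measure those. Thioflavin S binds Aβ too, so use the immunostains to leave out the rim. Expect cores around 30 µm across, within plaques several times wider.

If confirmed, write "PrP amyloid core unlabelled by pFTAA, with peripheral fluorescence". The Aβ interpretation rests on matching patterns in very little material, so double label your own section before naming the ring.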